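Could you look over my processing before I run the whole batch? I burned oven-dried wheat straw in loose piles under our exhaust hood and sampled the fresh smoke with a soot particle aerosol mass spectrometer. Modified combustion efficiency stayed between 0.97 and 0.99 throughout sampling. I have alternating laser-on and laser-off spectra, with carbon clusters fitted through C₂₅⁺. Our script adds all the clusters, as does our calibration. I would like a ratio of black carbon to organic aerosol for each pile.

Your script suits these burns. The time to change it is when fuel smolders, at a combustion efficiency near 0.8. In that smoke, the laser probably chars organics into new refractory carbon, and C₅⁺ and larger clusters can supply about nine tenths of the cluster signal. Black carbon (BC) must then come from C₁⁺–C₄⁺ only. Your efficiency never fell below 0.97, so you sampled flaming smoke, for which the full sum works reasonably well.

I would proceed as follows.

1. Check that the fit separates C₅⁺ from C₂H₄O₂⁺ at m/z 60.
2. Constrain C₁⁺ from C₃⁺ with your calibrant's ratio to handle ordinary organic interference.
3. Add all the clusters in nitrate-equivalent mass, and divide by the product of collection efficiency and your existing relative ionization efficiency to obtain BC.
4. Divide BC by organic aerosol from the same laser-on periods. Laser-off organics tend to read lower and would inflate the ratio.

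You can run the batch with your present calibration. Report each pile's combustion efficiency beside its result.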